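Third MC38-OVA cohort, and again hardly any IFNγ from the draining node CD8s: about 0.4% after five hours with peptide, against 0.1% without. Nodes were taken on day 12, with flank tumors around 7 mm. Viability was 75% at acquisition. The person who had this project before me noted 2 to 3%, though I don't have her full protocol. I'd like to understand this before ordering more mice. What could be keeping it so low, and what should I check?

Your 0.4% may be real, since it's plausible for endogenous CD8s in the node. Her 2 to 3% could reflect transferred OT-I cells, a CD44 high gate or an earlier harvest, so check any surviving FCS files.

Next I'd suspect restimulation, as 75% viability suggests stressed cells. Process promptly and use fresh OVA peptide at 1 µg/mL, with brefeldin A throughout. OVA loss is also possible. Test whether your line activates OT-I cells, and thaw an early vial if not.

On any remaining mice, compare Kb/OVA tetramer on unstimulated cells with peptide and PMA/ionomycin wells, including tumor and spleen. Weak PMA responses implicate the assay, plentiful tetramer binding without IFNγ suggests bad peptide or dysfunction, and low readings on both suggest few specific cells. In that case, try days 7 to 9 or transfer OT-I cells.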